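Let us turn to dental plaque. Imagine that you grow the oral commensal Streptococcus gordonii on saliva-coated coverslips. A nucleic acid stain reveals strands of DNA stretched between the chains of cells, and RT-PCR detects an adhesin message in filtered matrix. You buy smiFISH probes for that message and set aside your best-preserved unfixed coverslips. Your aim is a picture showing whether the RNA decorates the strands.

The telling detail is that this RNA may be attached to DNA outside the cell. A probe needs free bases to pair with, and RNA tied up in a DNA strand may offer very few. Your most perfectly preserved specimen could therefore be blank even when loaded with message.

The remedy is to sacrifice a little structure. For Pseudomonas aeruginosa, about 0.05–0.1 mg/mL DNase I uncovers the RNA and leaves the strands visible. Support for that range is narrow, so with a streptococcus you must find out for yourself.

Take four mature coverslips, rinse them softly, and neither fix nor permeabilise them. One gets buffer alone, which is 100 mM Tris at pH 7.5 with 25 mM MgCl2 and some CaCl2. The others get that buffer with 0.02, 0.05 or 0.1 mg/mL RNase-free DNase I. Allow half an hour at 37°C.

Rinse once in nuclease-free water, then soak in fresh 40% formamide in 1× SSC for 15 minutes at 22°C. Pipette on 100 µL of hybridisation mix, having annealed the probes to their fluorescent FLAP oligonucleotides beforehand. The coverslips spend the night sealed in darkness at 37°C. In the morning, wash lightly and give them 15 minutes in 2 µM TOTO-1. At the microscope, ignore the glaring dead cells when setting contrast.

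Now ask three questions at each dose. How bright is the probe? Are the strands continuous, compared with the buffer-only sample? After thresholding, what share of the probe intensity lies on DNA? That share is the Manders coefficient. You want the first dose at which signal is clear and the strands still hold together. Go far beyond it and you lose both.

Your scrambled, FLAP-only and knockout controls must go through the same digestion, since intact strands could be dark whatever you added. Use a sense probe to check for DNA binding, and ssrA to check that cellular RNA stays in cells. And remember that you see only the RNA you have uncovered, so two pictures are comparable only when their digestions match.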